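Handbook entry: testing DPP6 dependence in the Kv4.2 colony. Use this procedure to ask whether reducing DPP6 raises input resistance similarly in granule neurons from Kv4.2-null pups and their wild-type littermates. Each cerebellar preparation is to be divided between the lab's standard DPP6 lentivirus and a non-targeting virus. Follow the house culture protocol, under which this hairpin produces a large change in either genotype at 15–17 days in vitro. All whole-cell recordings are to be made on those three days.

Days 15–17 fall after granule neurons have settled electrically, so a single recording period is appropriate.

1. Keep the stated dates. Patching at 8–10 days would understate the later effect of DPP6 knockdown, whereas this protocol gives a large response in both genotypes at the scheduled age.

2. Include non-targeting cells of the same age and genotype in each session, because every knockdown needs its own baseline.

3. Calculate the change in input resistance within each genotype, then compare those changes. Proceed with this one window, without adding a second age.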